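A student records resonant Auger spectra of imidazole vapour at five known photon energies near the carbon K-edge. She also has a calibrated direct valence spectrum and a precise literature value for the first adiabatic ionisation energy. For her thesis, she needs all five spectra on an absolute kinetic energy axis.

Why might the literature value be hard to use?

Nuclear motion before decay can redistribute vibrational intensity until the origin is unrecognisable. Choosing a later peak makes kinetic energies too high.

Which reference should she choose?

She should overlay isolated one-hole bands on their direct counterparts at matched resolution, then take a clear peak from the band whose shape survives best at all five energies, even if another is sharper.

How does she apply it?

She adds Δ = (hν − BE) − KE to each axis, using that peak's direct binding energy and measured resonant kinetic energy.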